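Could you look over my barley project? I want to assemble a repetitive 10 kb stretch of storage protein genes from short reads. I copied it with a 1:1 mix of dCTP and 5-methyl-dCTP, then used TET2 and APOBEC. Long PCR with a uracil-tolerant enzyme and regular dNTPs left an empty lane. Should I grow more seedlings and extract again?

Blaming the extraction could mean discarding good DNA. Enzymatically converted templates this long can fail with regular dNTPs yet amplify efficiently when 5-methyl-dCTP is present in the PCR too.

Reuse your converted sample with 100 µM 5-methyl-dCTP, 100 µM dCTP, and 200 µM each of dATP, dGTP and dTTP. Methylcytosine pairs with G, so your marks survive. Support for this fix is qualitative and comes from human DNA, so run a regular-dNTP tube alongside. Compare their 10 kb bands between cycles 15 and 30 before sowing anything.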